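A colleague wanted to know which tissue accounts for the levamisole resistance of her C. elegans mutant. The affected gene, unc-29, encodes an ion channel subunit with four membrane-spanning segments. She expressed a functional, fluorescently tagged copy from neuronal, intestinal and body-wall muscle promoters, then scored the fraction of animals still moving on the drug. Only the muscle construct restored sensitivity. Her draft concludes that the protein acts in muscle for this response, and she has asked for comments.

Her reading is sound, and she can finish the analysis in the usual way.

Rescue can mislead about location when the restored protein can leave the cell that makes it. Proprotein convertases are an example, because they may be released and meet precursors from other cells. In insulin-dependent dauer formation, intestinal convertase can work as well as neuronal convertase even though the key substrates are detected only in neurons. Evidence for this is narrow, and other labs find strictly local rescue for other phenotypes. Anyone studying such an enzyme should check by testing several tissues and removing it from each native one.

Here, however, the protein crosses the membrane four times. Although it travels through the secretory pathway, it stays embedded in the cell that made it and conducts ions across that cell's membrane. Rescue therefore points to the expressing cells.

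The remaining work is routine:

1. Confirm from the fluorescent tag that each construct is expressed in its intended tissue. This also shows that the lines which failed to rescue are not simply silent.
2. Score several independent lines beside their non-transgenic siblings and wild type. Keep age, drug concentration and exposure time the same, and score blind to genotype.
3. Calculate fractional rescue as (M − T)/(M − B), where M, T and B are the fractions still moving among mutant, transgenic and wild-type animals. A value near one means that normal sensitivity has returned.
4. Report each line separately, with the variation between independent assays.

The single mutant already has a clear phenotype, so she needs no sensitized background. There is also no released enzyme or cleaved precursor to trace, so substrate deletions and cleavage blots have no role. She can report that UNC-29 acts in body-wall muscle to restore the levamisole response.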